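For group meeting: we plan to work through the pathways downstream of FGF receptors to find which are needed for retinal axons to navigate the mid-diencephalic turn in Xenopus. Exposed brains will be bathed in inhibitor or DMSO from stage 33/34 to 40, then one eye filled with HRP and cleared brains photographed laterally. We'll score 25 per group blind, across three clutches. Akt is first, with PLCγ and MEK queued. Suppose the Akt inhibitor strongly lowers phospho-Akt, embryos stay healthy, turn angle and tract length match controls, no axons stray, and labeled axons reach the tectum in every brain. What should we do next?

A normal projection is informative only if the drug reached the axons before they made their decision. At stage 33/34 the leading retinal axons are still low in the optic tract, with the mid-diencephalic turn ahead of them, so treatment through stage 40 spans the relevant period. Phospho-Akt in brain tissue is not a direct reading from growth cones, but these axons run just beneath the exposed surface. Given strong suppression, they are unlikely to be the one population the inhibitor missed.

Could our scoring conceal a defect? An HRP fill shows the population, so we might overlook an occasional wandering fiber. More seriously, what would we score if half the axons stopped at the turn and the rest carried on? Those that continued would supply a normal angle, full length and tectal arrival, and the stopped ones would not count as strays. Every score would pass, although the tract should look thinner beyond the bend.

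We therefore risk a false negative, and should rescore the photographs before starting PLCγ. Still blind, we will divide each well-filled tract's greatest width beyond the turn by its width at the turn, which allows for differences in overall size, and compare with DMSO siblings. Width only approximates axon number, so if the ratio falls we will check that axons really end at the turn. Only then will we decide about Akt.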